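Two related bacterial proteins can have opposite requirements for carrying the same reporter enzyme into a host cell. One travels well with it at the front, the other with it at the back. The reporter possibly conceals a delivery signal or disrupts folding.

Yeast microscopists meet another oddity. The blue marker mTagBFP2 can make internal proteins appear at the cell's rim, for reasons unknown. In each case, the choice of labeling helps determine what is seen.

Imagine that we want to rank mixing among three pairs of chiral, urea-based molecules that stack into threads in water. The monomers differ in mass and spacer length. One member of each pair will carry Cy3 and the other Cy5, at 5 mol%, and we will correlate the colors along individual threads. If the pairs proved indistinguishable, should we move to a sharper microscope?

A sharper view would still show one tagged version of each building block. Tags can obstruct contacts or make new ones, and these dyes are large beside their carriers. Like the reporter and the blue marker, they could be shaping the observation, perhaps concealing real differences in mixing.

For ureas this is a suspicion. In peptide amphiphiles, which also stack into fibers, exchanging Cy3 and Cy5 can change both the mean and distribution of correlations, even at 5 mol% far from the sheet-forming segment. So first image each pair both ways. A shift beyond replicate variation would reveal dye dependence. Then examine undyed mixtures for departures from additive circular dichroism, provided that the pure signals differ. If exchange is slow enough to follow, compare each monomer's hydrogen/deuterium kinetics too, and base the ranking on agreement between the two methods.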